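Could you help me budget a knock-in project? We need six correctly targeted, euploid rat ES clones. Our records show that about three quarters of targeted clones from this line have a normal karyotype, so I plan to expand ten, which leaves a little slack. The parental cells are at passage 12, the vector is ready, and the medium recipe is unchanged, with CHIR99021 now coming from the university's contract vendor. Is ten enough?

A euploidy rate arises from cells dividing in particular reagents, so your three quarters describes the previous CHIR99021. A different vendor's product of similar stated purity can at least double aneuploidy in roughly three passages without visibly affecting growth or survival. Evidence for this is limited, and your product may be fine, but measure before you budget.

Leave the parental stock frozen. Thaw one karyotyped vial and grow half with each vendor's inhibitor, reordering the former one if needed. After three or more passages, have about 55 G-banded metaphases per half scored blind. Adopt the new product only if it meets your injection threshold and the 95% interval for the difference rules out a loss you cannot accept. Otherwise, target unexposed cells in the former product.

Then divide six by the fresh euploid fraction, assuming clone yield follows bulk euploidy. If that fraction were 0.4, ten clones would yield about four, and you would need fifteen just to average six. Add spares for chance, and karyotype the chosen clones before injection.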